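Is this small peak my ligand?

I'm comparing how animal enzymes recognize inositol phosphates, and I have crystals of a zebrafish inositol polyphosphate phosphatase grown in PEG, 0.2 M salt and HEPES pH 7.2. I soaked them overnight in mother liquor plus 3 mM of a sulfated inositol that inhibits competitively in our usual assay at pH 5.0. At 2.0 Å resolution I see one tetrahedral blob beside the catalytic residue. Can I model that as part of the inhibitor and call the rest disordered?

I wouldn't. A single tetrahedral peak is more likely free phosphate or sulfate, and you have not yet shown that your compound binds at pH 7.2. Highly charged mimics can become about a hundred times weaker over 2.5 pH units, even where the natural substrate still binds. One possible reason is that sulfate esters remain ionized, so neighboring carboxylates must take up protons instead. Extra soaking time cannot fix weak equilibrium binding. Here is what I would do.

1. Run inhibition curves at several pH values, from 7.2 to well past your activity optimum, all at one substrate concentration, [S]. This step matters most, because it tells you where to soak.

2. Measure Km at each pH and work out Ki = IC50/(1 + [S]/Km). With inhibitor at [L], your best-case occupancy is [L]/([L] + Ki). Salt and crystal contacts can make it worse.

3. Keep growing crystals as you do now, but transfer them to the most inhibitory pH they can stand. Mix a new solution containing precipitant and plenty of buffer, say 0.6 M, so that neither the ligand nor leftover HEPES moves the pH. Try leaving out the salt.

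4. Add as much inhibitor as will stay dissolved, and start with 10–25 minutes. Gently warming the stock can help it dissolve.

5. Use identical pH, buffer and inhibitor levels in your cryoprotectant, or the ligand may leave just before freezing. If diffraction deteriorates, cut the time or approach the final pH in stages.

6. Inspect an omit map for the ring and its substituents, using an axial group to orient it. If the site is still vacant, reconsider pH before turning to cocrystallization.

This advice comes from just one enzyme and inhibitor, and pH was not cleanly separated from salt effects. Your curves from step 1 will show whether it applies to your protein.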